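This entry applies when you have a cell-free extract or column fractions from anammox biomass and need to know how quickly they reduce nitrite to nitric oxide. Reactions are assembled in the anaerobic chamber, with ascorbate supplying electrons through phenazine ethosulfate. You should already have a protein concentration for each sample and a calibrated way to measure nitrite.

1. Prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acidic buffer or ascorbate above 2 mM can reduce nitrite chemically.
2. Add 20–40 µg/mL extract protein, or one-sixth volume of a fraction, then 0.5 mM nitrite.
3. Seal 0.3 mL in a 20 mL vial. Generous headspace improves activity, probably by drawing off inhibitory NO.
4. **Keep the vials off the shaker**, at 30 °C in darkness. Shaking looks helpful for releasing gas, but it has been seen to depress activity, and NO should escape this thin layer unaided. The evidence is slim and the mechanism unknown. With another organism, purified enzyme, deeper liquid or much faster turnover, test both ways with separate blanks, and shake only if it proves better.
5. Follow nitrite for two to four hours, because half an hour consumes only about 5% at the lower loading.
6. Subtract the enzyme-free rate to exclude chemical loss. Divide the linear rate in µM/s by protein in mg/mL to obtain nkat/mg.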